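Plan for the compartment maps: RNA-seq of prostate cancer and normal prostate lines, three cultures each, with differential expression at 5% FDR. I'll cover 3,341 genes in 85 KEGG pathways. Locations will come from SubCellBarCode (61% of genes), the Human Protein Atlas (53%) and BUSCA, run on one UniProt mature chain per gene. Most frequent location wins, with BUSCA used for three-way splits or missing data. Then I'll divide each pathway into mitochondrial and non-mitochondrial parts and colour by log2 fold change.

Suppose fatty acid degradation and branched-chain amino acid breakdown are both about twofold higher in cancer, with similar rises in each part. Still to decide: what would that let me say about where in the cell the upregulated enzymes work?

The weak step is the sequence given to BUSCA. A UniProt mature chain lacks its annotated transit peptide, which is the main signal used to predict mitochondrial import. Most enzymes of beta-oxidation and branched-chain amino acid breakdown are matrix proteins with such peptides, so many would be called cytoplasmic. The error runs mainly one way.

If the two experimental sources cover genes independently, roughly 18% of genes have neither, 49% have one and 32% have both. BUSCA therefore decides about 600 genes alone, and more if it overrides a single experimental call. Abundant metabolic enzymes are probably better covered than average, which limits the damage.

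However, the non-mitochondrial groups are small. Branched-chain breakdown has roughly 35 mitochondrial genes and ten others, some barely expressed. If 10 to 40% of the 35 depend on BUSCA and two-thirds of those are missed, about two to nine move across, rivalling the true members. Fatty acid degradation is somewhat better buffered by its peroxisomal and cytosolic enzymes. An unchanged group would appear about 1.4-fold higher if half its members were misplaced, doubled genes, and 1.7-fold higher if three-quarters were. Misassignment could thus erase much of a real difference, although fully equal rises would need heavy contamination or some real increase outside mitochondria.

As planned, the result would show higher transcript levels for both pathways, but would not establish that the rise extends across compartments. Most of these enzymes are known to work in mitochondria, and the non-mitochondrial rise may partly be theirs. BUSCA should be rerun on full-length precursors, with the roughly 70 genes checked against MitoCarta and curated UniProt locations. If true outsiders such as ACOX1, BCAT1 and HMGCS1 still rise, a broader response is supported, with locations inferred from annotation rather than measured in these cells.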